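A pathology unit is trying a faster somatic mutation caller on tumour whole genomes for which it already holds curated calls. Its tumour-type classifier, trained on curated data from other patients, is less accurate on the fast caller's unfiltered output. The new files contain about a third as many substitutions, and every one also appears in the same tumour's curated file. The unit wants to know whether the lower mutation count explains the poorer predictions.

Start from how a call set is formed. For any substitution class, taking the curated set as the reference,

observed count = curated count − missed calls + added calls.

The normalised spectrum is each observed count divided by the total. When a pipeline repeatedly adds one false substitution in a particular context, that class grows and all other proportions shrink, in the same direction across tumours. Such an artefact can cause most of an accuracy loss, which is why it is worth removing alone when raw files contain extra calls.

Here every new call is also a curated call. The added term is zero, so there is no false class to remove. The equation reduces to

observed count = curated count − missed calls.

If misses are random, each mutation has the same chance of surviving. Expected class proportions and relative regional densities are then preserved, but are estimated from fewer observations. The ordinary downsampling check follows directly.

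1. Keep the classifier fixed and measure accuracy on the curated files, C, and the fast caller's files, N, for the same tumours.
2. From each curated file, draw without replacement as many mutations as the fast caller reported for that tumour.
3. Score these reduced files. Repeat the draws to obtain a mean accuracy, D, and its spread.
4. Calculate (C − D) / (C − N). This estimates the share of the loss explained by count alone.
5. If N lies within the spread of the random draws, accept the lower count as a sufficient explanation. If N is clearly lower, compare missed and retained mutations by allele fraction, coverage, class and region to find what the caller selectively overlooks.

The unit can proceed with this as a question of sensitivity. The remedy is to recover missing mutations, by adjusting the fast caller or keeping the established one.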